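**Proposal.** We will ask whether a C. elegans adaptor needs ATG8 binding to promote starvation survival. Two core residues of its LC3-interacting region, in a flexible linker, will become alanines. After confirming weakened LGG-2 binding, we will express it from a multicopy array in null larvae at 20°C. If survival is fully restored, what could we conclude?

**Review.** The inference rests on a minimal mutation being inactive, but an impaired protein in plentiful supply can still do its job. An overexpressed adrenaline receptor labelled "uncoupled" can still signal substantially, probably because abundance and amplification cover the defect. Your array could likewise supply ample adaptor to the other worm ATG8, LGG-1. Rescue would then be misread as ATG8 independence.

I can only suspect this in worms, but a mammalian double-alanine mutant can lose LC3B binding and remain functional, still binding most of the six paralogs. Please also delete the core and its C-terminal flank, roughly −1 through +8 from the aromatic residue. Test both mutants against your full family, LGG-1 and LGG-2, before describing either as binding-deficient, and include both in the survival assay.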